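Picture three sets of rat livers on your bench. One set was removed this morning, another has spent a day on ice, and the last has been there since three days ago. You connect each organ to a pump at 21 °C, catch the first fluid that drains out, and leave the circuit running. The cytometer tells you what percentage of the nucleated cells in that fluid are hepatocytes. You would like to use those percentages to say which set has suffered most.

A hepatocyte reaches your tube only if it has come loose and is still whole. After moderate cold injury, many wash out immediately. After severe injury, most intact hepatocytes arrive later. Perhaps the worst cells burst in storage, or perhaps detachment takes sustained flow. We don't yet know. Either way, your worst livers can read about eightfold lower than the moderate ones in that first tube, and look almost healthy.

So give the cells time to accumulate. Set aside the first 100 ml, recirculate about 400 ml for three hours under fixed pressure limits, and collect the mixed perfusate before flushing. Spin at 200 g and stain within the hour. Divide the ASGR1-positive cells lacking CD45 and SE1 by all whole nucleated cells, and multiply by 100. Write down the counts too, because total shedding drops with injury.

The evidence is slim, and it supports ranking groups of rat livers only. Check for yourselves that the percentage climbs with aspartate aminotransferase release and drops as bile output and oxygen uptake rise.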